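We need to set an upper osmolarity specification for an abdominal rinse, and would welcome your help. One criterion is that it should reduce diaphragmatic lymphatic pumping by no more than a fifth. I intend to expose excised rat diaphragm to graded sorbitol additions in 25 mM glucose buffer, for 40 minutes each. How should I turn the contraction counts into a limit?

Build the curve with mannitol. Sorbitol slows these lymphatics independently of osmolarity, so your limit would partly reflect sorbitol dose. Glucose near your concentration slows mouse popliteal vessels, so compare yours with 5 mM and fix it at a non-suppressive level. Keep salts constant and test one concentration per strip. End within about 20 minutes of first mannitol contact, since limited experience shows erratic rates afterward. Normalize to baseline and time-matched controls, then set this criterion's limit below the osmolarity at which frequency falls by a fifth.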